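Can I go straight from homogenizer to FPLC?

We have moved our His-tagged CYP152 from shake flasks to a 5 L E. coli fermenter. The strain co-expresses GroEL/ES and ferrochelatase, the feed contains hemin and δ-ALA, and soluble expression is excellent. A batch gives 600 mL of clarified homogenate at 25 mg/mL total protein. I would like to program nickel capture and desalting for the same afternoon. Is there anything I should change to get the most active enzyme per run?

Same-day capture is the normal routine, but it assumes that the cells finished loading the enzyme with heme. A heavily expressed CYP152 can be around half empty despite your feed and helper proteins. The FPLC will collect empty and loaded molecules alike, since both carry the tag.

Give the homogenate a night with hemin first. Precipitate nucleic acids with 0.1% (v/v) polyethylenimine, centrifuge, and remeasure protein. Then add 0.02 mg hemin for each mg of total protein. If you still have 600 mL at 25 mg/mL, that is 300 mg. Hold for 16 hours. Dissolving the hemin freshly in dilute NaOH, rechecking the lysate pH and stirring in the dark at 4 °C are sensible precautions.

Centrifuge again before starting your program, whose two columns will remove excess hemin. Expect about half again as much holoenzyme, with occupancy leveling off near three quarters. Repeating the incubation after purification is unlikely to help.

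This has narrow experimental support, so keep a small portion untreated on your first run and compare occupancy and total activity per mL of homogenate.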